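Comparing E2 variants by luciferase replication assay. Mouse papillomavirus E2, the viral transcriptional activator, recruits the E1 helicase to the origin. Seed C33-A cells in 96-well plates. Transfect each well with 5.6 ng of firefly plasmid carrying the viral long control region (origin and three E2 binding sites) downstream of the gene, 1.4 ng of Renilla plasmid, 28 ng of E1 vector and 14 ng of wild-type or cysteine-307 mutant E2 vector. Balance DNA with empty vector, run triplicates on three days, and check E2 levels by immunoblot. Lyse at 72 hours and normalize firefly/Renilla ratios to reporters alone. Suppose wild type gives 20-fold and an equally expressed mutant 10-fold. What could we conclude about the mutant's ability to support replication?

The firefly signal measures enzyme accumulated over 72 hours, which depends on both plasmid copy number and expression per copy. Reading it as replication assumes that E2 changes only the first. However, E2 is a transcriptional activator, and the reporter carries three of its binding sites within the viral control region. Such sites can act as an enhancer at a distance, so placing them downstream of the gene on a small circular plasmid does not insulate the promoter.

If no replication occurred at all, E2 could therefore still raise firefly above the reporters-alone baseline. Renilla would not correct this, because its plasmid lacks those sites. The size of the effect depends on the firefly promoter: a strong constitutive one may respond modestly, and a weak one by tenfold or more. Even a twofold difference in transactivation would explain the entire gap. For example, tenfold amplification with twofold activation gives 20, while the same amplification without activation gives 10. Conversely, a mutant that activates well could retain considerable signal while replicating very poorly.

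Equal immunoblot signals make protein abundance an unlikely explanation, but do not separate these activities. Cysteine 307 lies in the C-terminal DNA-binding and dimerization region, which serves both, so its mutation could affect either.

The supportable conclusion is that the mutant gives half the reporter output. These data establish neither that it replicates half as well nor that it supports replication at all. Each E2 should be tested without E1, or preferably also with helicase-dead E1, and the increase due to active E1 compared against that variant's own baseline. An origin mutant that cannot bind E1 but retains the E2 sites offers another check. Replication should then be measured directly by qPCR of DpnI-resistant reporter DNA, using an amplicon spanning DpnI sites.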